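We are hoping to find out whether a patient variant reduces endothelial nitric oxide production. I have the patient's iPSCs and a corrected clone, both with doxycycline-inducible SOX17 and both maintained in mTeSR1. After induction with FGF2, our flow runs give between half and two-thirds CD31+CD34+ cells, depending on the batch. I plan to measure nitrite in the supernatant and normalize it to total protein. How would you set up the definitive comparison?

Start by adapting both clones to E8, because your comparison depends on what is in the wells. Total protein includes unconverted cells, so a difference in purity could look like a difference in nitric oxide production. Growth in albumin-free E8 before induction can raise purity from your present range to about nine-tenths. Higher FGF2 doses are unlikely to get you there.

First, thaw each clone with Y-27632 for one night and let it settle in mTeSR1. Then establish an E8 culture of each and passage it around three times. The necessary duration is not known, so keep it equal between genotypes.

Next, run a pilot with both clones from both media. This matters because the E8 effect has only been demonstrated in an embryonic line, and some iPSCs convert fairly well without reported adaptation.

Begin all four cultures in Advanced DMEM/F12 containing GlutaMAX, ascorbic acid and a minimum of 500 ng/mL doxycycline. Continue induction for four to five days or longer. Two days in, dissociate and replate at lower density, and from that point until harvest include 25–50 ng/mL FGF2. Leave doxycycline out of one control and FGF2 out of another.

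Over days 5–8, measure VE-cadherin and CD31/CD34 co-staining. Insist on CD31, since the other two markers can flatter a partly converted culture. Choose one maintenance medium and one harvest day that serve both clones, and freeze stocks in that condition. If the patient clone consistently converts less well, report that separately, as it could itself be a phenotype.

Finally, mature the cells in EGM-2 with SB431542, expecting them to lose CD34 but retain CD31 and VE-cadherin. Confirm that they take up acetylated LDL, form tubes and raise ICAM1 after TNF-α. Then measure nitrite across independent inductions, recording the CD31-positive fraction in sister wells each time.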